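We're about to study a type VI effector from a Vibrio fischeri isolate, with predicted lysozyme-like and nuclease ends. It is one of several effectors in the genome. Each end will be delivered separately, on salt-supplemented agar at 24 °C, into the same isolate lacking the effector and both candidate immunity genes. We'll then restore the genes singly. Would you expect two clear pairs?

You are treating the maker of an antibacterial protein as sensitive once its dedicated protection is gone. Yet sensitivity is a property of the whole target cell, and an organism that survives for some other reason tells you nothing about either the protein or the protection.

If your isolate withstands the lysozyme-like end, you'll find just the nuclease pair and wrongly dismiss the rest. An Aeromonas effector shows this kind of unexplained kin resistance, and there is a similar report for a Vibrio cell-wall effector. For yours it is only a suspicion.

To check it, map in another species too, since even a properly delivered, working domain may not kill kin deprived of immunity. E. coli is a reasonable candidate if expressing each domain harms it, with the lysozyme-like one directed to the periplasm. Remove the attacker's native antibacterial effectors so that they can't swamp the signal, and confirm that it still secretes Hcp and each construct. Then test both species with an empty vector, each immunity gene and both. Killing confined to E. coli and prevented by one gene would reveal the pair that kin conceal.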